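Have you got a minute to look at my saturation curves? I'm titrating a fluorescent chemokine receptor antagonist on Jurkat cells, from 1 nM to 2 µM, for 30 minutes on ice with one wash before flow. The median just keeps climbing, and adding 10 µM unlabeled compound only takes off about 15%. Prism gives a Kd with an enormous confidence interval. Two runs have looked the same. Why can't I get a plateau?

Your signal is probably mostly nonspecific binding, which rises roughly linearly and hides the saturable part. With only 15% competition, that Kd isn't meaningful. I'd consider these causes in order:

1. The probe is sticking to membranes or dead cells. Try 0.1 to 200 nM in buffer with 0.5 to 1% BSA, wash twice quickly in cold buffer, and gate on live singlets.

2. There is too little receptor. Jurkats express plenty of CXCR4 but little of many others, including CCR5. Check with an antibody and switch to transfectants if needed.

3. Binding or blocking is incomplete. Preincubate with competitor for 30 minutes, ideally using a structurally unrelated antagonist, and compare 30 and 120 minutes with probe. Read an unwashed sample too, since washing can strip a rapidly dissociating ligand.

4. The dye has weakened binding. On a small antagonist, it acts as part of the ligand and can greatly change affinity, even on a solvent-exposed linker.

The quickest test is 10, 30 and 100 nM probe with and without competitor, alongside the antibody stain. Good antibody staining and better competition at low concentrations point to stickiness.

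For the next full curve, include a blocked tube at every concentration and use Prism's model for total and nonspecific binding. Only the difference should plateau. If it stays tiny despite good expression, measure the affinities of both probe and parent compound by competition against chemokine labeled in another color. If the probe is sticky or much weaker than the parent, try a more hydrophilic dye, a different dye scaffold or another attachment site. Recheck affinity afterward, since a dye's effect is hard to predict.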